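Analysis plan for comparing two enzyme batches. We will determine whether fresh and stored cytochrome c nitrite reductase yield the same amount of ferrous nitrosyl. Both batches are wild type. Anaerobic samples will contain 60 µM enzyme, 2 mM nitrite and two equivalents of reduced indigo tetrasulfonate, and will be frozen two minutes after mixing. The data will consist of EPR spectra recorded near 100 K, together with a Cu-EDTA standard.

The standard practice is to reduce, freeze promptly and count spins, which underestimates capacity when a nitrosyl forms slowly or sheds NO while reductant is scarce. Active-site variants with those traits call for excess NO donor and a long incubation. Both batches here are wild type, which forms a stable nitrosyl within seconds, so the standard practice applies. We will freeze at two minutes without donor, double-integrate nonsaturated spectra against Cu-EDTA, divide by active-site concentration and compare the batches directly.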